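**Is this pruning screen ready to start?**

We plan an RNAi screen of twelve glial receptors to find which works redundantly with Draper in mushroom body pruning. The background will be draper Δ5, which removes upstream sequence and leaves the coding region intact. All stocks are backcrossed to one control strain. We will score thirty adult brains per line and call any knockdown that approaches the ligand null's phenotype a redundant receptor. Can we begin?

**Best answer**

People will ask about genetic background, but your backcrossing deals reasonably with that. I would pause over treating a depleted component as an absent one. Depletion leaves a remainder, and a responsive process can turn that into a large effect, which then gets credited to something else. Biochemists meet this after filtering out an enzyme that interconverts sugars. Traces probably get through, making a second enzyme seem to accept sugars that it never touches.

Your incomplete filter is Δ5, which still makes some Draper. Most of its mushroom bodies prune normally, whereas a coding null disrupts pruning with complete penetrance, matching ligand loss. The gap that your screen is meant to explain comes from the allele. Hits would be ambiguous too, since weakening Draper's own pathway could enhance Δ5 just as weakening a parallel one could.

So test a verified protein null before ordering the RNAi lines. Choose a coding deletion or a lesion in an essential exon shared by all isoforms. Blot pupal brains beside wild type, using antibodies that cover the possible products. Then score the null, Δ5, the ligand null and wild type together, and confirm by rescue. If the two nulls match in penetrance and severity, drop redundancy as the reason for the screen.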